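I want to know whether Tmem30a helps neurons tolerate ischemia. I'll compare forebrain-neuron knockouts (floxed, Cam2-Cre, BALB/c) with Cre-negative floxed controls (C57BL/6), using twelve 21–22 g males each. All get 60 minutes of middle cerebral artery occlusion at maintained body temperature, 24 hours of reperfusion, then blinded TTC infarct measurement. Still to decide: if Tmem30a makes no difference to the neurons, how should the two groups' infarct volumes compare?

I start from what this occlusion model relies on: blocking the same artery for the same time must cause similar ischemia in both groups. That depends on the pial collaterals feeding the territory from neighbouring arteries. C57BL/6 mice have plenty, whereas BALB/c mice have very few, and here every knockout is BALB/c and every control is C57BL/6.

Is that big enough to matter? After distal occlusion, BALB/c infarcts can be severalfold larger. With a 60-minute filament occlusion I'd expect a smaller gap, partly because C57BL/6 mice often have poor posterior communicating arteries, but it could still match or exceed a plausible gene effect. Matching weight and temperature won't remove it.

I also wonder whether the deletion itself could alter vessels or flow. With Cre restricted to forebrain neurons and acting largely after birth, any such effect would be indirect and probably small beside the strain difference.

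So if Tmem30a makes no difference, I'd still expect larger infarcts in the BALB/c knockouts, and possibly more early deaths, falsely suggesting that the gene protects neurons. I'd compare Cre-positive and Cre-negative floxed littermates on one background, confirming similar flow reduction by laser Doppler or speckle imaging. Only then would no effect predict about equal volumes.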